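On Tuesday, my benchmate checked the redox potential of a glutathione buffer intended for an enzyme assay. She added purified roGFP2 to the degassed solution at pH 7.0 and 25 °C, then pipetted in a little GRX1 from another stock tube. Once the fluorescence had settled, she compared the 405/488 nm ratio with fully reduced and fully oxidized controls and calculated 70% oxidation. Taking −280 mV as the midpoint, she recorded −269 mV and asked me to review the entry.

The entry is sound. Seeing GRX1 beside roGFP2 is a reason to check how the two are combined. When glutaredoxin is joined to the sensor's N-terminus, the resulting protein can have a midpoint about 10 mV more negative, and it needs its own value. Here the proteins came from different tubes and remain separate molecules. The enzyme only speeds the approach to equilibrium, so the customary midpoint of free roGFP2 applies.

Her oxidized fraction should follow from OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], using background-corrected ratios for the sample and the two controls. The factor k is the oxidized control's 488 nm intensity divided by the reduced control's.

The potential is then E = −280 + 12.85 ln(0.70/0.30), which rounds to −269 mV. No pH correction is needed at 7.0, and 70% lies within the dependable window of roughly 10–90% oxidation. She can keep the number, note the midpoint and pH beside it, and proceed with the assay.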